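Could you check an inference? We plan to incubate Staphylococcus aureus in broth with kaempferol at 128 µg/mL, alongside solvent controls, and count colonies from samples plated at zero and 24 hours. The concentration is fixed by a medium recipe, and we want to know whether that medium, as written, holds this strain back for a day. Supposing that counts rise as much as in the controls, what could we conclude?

Yellow colour or sediment can pass for growth in a plate reader, but neither forms colonies.

More interesting is your reliance on one high dose of a sparingly soluble compound. Such materials sometimes do less as more is added, possibly because they clump. Kaempferol can stop S. aureus at 32 µg/mL yet permit overnight growth at 128, although labs differ, and anyone claiming that window must check their own strain.

That misleads only when failure at one dose is extended to others. Your question concerns the recipe's own concentration, and no activity below it could change the answer.

Run the test as planned. If the counts rise, conclude that the medium fails, and write "no inhibition at 128 µg/mL after 24 hours; minimum inhibitory concentration not determined."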